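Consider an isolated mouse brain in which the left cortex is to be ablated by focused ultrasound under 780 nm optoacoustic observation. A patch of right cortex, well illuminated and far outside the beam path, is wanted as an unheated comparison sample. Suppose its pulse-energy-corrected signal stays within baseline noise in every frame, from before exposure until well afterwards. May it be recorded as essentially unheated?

Begin with the initial pressure, p = ΓμΦ, where Γ is the thermoelastic conversion efficiency, μ the absorption coefficient and Φ the local light fluence. For small changes,

Δp/p ≈ ΔΓ/Γ + Δμ/μ + ΔΦ/Φ.

Warming soft tissue raises Γ. When optical properties hold steady, the last two terms vanish, leaving Δp/p ≈ kΔT, with k the fractional sensitivity per degree.

This proportionality fails at an ablation focus in excised brain, where signal rises and then declines under continuing sonication. Reduced fluence from coagulation is one possible reason. Labs report differing results, so anyone interpreting a focal trace should check it against histology. At such a site, a small final gain can conceal an earlier rise.

The right-hand patch, however, receives no sonication and is flat in every frame. It has no rise to conceal, whatever causes the focal decline. The simple relation therefore applies, and ΔT ≈ (Δp/p)/k is zero within a resolution of about σ/k, where σ is the fractional baseline noise. Record the patch as essentially unheated and use it for comparison.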